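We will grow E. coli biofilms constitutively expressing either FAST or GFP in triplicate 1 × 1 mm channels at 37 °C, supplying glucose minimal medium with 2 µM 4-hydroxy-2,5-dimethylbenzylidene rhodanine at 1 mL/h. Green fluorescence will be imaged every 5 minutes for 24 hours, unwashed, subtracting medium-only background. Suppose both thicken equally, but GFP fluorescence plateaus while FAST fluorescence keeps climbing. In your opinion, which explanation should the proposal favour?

If I imagine getting this wrong, my first suspect is something the medium-only blank cannot see: fluorogen accumulating in cells or matrix and glowing without FAST. That signal would grow with thickness. But the GFP biofilms receive the same dye, thicken equally and are also imaged in green. Any nonspecific signal large enough to drive the FAST rise should make them climb too, so their plateau largely disposes of this.

Next I wonder about bleaching, since FAST exchanges its fluorogen and GFP cannot replace its chromophore. Bleaching would have to cancel all new fluorescence in a growing biofilm, which seems unlikely with modest exposures five minutes apart. A previously unimaged field at the endpoint would check it.

That leaves the way each reporter becomes fluorescent. GFP needs molecular oxygen to mature, whereas FAST only needs to fold and bind its permeant dye. Incoming medium holds roughly 0.2 mM oxygen, and dense, glucose-fed E. coli can exhaust that within tens of micrometres despite the flow.

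I would favour oxygen-limited GFP maturation as the biofilm thickens, with FAST continuing to report the growing population. The proposal can predict that GFP fluorescence will recover on aeration even with translation blocked.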